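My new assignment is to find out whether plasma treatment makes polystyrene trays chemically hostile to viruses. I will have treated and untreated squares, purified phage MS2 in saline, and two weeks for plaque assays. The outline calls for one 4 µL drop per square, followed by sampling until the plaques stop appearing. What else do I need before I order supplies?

Each survival time will come from a drop that spreads, dries and is rinsed off. Plasma treatment widens that drop, leaving less phage per area. Sparse deposits of purified influenza virus fade sooner on glass, so my bet is that sparseness contributes here. An undiminished gap at equal density would persuade me otherwise.

I'll photograph footprints, time drying and add drops with concentration set to target density × footprint / volume. Any gap left, given equal recovery just after drying, implicates drying or the surface. I'll order enough squares for both versions.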